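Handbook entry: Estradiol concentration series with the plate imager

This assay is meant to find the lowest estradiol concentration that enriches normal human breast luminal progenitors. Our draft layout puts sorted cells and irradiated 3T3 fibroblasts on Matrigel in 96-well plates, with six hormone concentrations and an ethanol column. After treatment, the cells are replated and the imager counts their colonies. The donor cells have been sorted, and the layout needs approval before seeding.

The ethanol column contains fibroblasts. They can nearly double progenitor frequency unaided, lifting the bottom of the curve until a roughly twofold hormone response barely shows.

1. Assay input colony frequency, so that a rising baseline is detectable.
2. Seed 50,000 progenitors alone on 50 µL of phenol red-free, growth factor-reduced Matrigel. At this density they can persist without feeders.
3. Establish for seven days in phenol red-free SF7 with 100 µg/mL bovine pituitary extract, then treat for seven without extract to limit background stimulation.
4. Include 10 nM estradiol, 500 nM fulvestrant and their combination to test receptor dependence.
5. Replate every arm identically on feeders, and divide imaged colonies by epithelial cells plated to obtain comparable frequencies.
6. Verify signaling in spare gels with PGR, GREB1, H19 and ESR1 at 24 hours, and optionally day seven. PGR induction is usual but varies among labs, so unchanged PGR and TFF1 alone cannot fail a plate.
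7. Pilot vehicle and estradiol with and without 200,000 feeders at equal epithelial density, because the evidence is thin and labs disagree.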